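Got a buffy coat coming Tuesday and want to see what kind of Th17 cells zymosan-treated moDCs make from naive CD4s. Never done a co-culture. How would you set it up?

I'd use an allogeneic co-culture or autologous cells with anti-CD3. With one buffy coat, autologous is easiest. On Tuesday, isolate PBMCs, select CD14+ monocytes and freeze the negative fraction for T cells. Grow the monocytes at 1 million/ml in RPMI with 10% FCS, 50 ng/ml GM-CSF and 20 ng/ml IL-4, feeding on Friday.

On Monday, harvest the DCs and plate 10,000 per well in a 96-well round-bottom plate. Stimulate for 48 hours with well-vortexed zymosan at 10 and 50 µg/ml, alongside untreated and LPS (100 ng/ml) DCs. Dectin-1 takes many hours to trigger TGF-β activation, so adding T cells early can skew Th17 cells toward making IFN-γ. Zymosan also engages TLR2 and its timing may differ, so stimulate spare wells just three hours before co-culture to check. On Tuesday, thaw the negative fraction and rest it overnight.

On Wednesday, isolate naive CD4s by negative selection, aiming for over 95% CD45RA+ CCR7+ CD45RO-negative cells, since a few memory cells can supply most of your IL-17. Add 100,000 per well in 200 µl final, in triplicate, with soluble anti-CD3 (OKT3, 0.1 to 1 µg/ml). Leave the DCs unwashed to retain their IL-1β, IL-6, IL-23 and active TGF-β, and use IMDM if you have it, as it favours Th17 cells. Include T cells alone, plus memory CD4s with zymosan DCs as a positive control. If you have a second donor, allogeneic T cells let you omit anti-CD3, though fewer will respond.

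On day five, save supernatant for an IL-17A ELISA and split crowded wells with 10 to 20 U/ml IL-2. On day six or seven, restimulate for five hours with PMA (50 ng/ml) and ionomycin (1 µg/ml), adding brefeldin A for the last four. Stain for viability, CD3, CD4, IL-17A and IFN-γ, keeping an unrestimulated well for gating. Gate generously on CD4, because PMA lowers it.

Expect a few percent IL-17+ at best, some also making IFN-γ, and many more Th1 cells. Report total IL-17+ frequency and the fraction making IFN-γ for each priming time. If only the memory control works, expand to day 12 and try adding IL-1β and IL-23 at 10 to 20 ng/ml each.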